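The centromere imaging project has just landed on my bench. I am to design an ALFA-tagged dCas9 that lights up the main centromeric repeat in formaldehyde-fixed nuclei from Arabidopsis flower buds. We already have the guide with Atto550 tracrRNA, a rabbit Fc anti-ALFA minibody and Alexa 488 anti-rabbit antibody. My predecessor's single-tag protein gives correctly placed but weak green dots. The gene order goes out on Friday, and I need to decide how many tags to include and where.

My instinct is to protect dCas9 by stopping at three tags per end, but that would cost me about half the signal. Under two antibody layers, three adjacent tags are hardly better than one, possibly through crowding. From there, each doubling roughly doubles brightness until the total reaches twelve. Twelve on each end would backfire, with poorer labelling and higher background.

So I will order six ALFA tags, dCas9, another six tags and a C-terminal histidine tag. I will include five-residue glycine-serine linkers to follow the established design, though they contribute no measurable brightness and cannot substitute for copies.

After binding, washing, post-fixing and blocking, I will use minibody at 1:500 and then secondary at 1:100, each for an hour at 37°C and each followed by washes. I will titrate both against a no-guide slide.

The evidence behind this design is slim, so I will check it against our old protein at equal concentration. In 25 to 50 nuclei each, I will divide background-subtracted green by background-subtracted red at the foci. I will inspect raw intensities too, since that ratio can conceal weak binding.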